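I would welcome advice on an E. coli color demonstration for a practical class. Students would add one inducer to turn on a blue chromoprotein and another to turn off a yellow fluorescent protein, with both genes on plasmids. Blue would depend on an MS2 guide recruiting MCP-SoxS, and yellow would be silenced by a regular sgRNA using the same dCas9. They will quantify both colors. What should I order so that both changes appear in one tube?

Order the yellow-silencing guide with the same MS2 scaffold as the blue one. Inducing a regular sgRNA strongly weakens activation, although it never binds the blue gene. Matching the scaffolds removes that interference. Aim the silencing guide downstream of the yellow promoter, where it represses even while recruiting SoxS.

Labs get differing results, so before class, measure activated blue with silencing induced and uninduced, both with and without the yellow binding site. Use the matched pair if blue holds steady throughout and yellow drops enough for students to see.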